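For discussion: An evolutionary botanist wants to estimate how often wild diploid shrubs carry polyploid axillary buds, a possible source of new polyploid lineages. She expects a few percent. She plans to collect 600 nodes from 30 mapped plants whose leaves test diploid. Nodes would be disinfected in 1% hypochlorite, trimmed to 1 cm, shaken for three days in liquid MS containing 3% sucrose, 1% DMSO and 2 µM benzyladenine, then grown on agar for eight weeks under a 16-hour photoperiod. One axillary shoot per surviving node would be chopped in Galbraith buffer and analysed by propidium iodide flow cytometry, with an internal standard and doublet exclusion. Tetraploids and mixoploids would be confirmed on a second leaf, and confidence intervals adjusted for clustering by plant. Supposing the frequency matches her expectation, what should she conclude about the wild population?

The quantity of interest is the ploidy of buds on wild shrubs, but the measurement comes from shoots that have spent more than eight weeks in culture. A frequency of a few percent means roughly ten to thirty shoots, so even a low rate of artefact could supply the whole result.

Measurement error is an unlikely explanation. The internal standard and doublet exclusion address staining shifts and clumped nuclei. Ordinary G2 nuclei or leaf endoreduplication could resemble mixoploidy, but would not remove the diploid peak as a solid tetraploid does. Clustering is already handled. Unequal survival could shift the estimate, although it could not create polyploids where none existed.

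Genome doubling after collection could create them. Wounding, submersion and cytokinin-driven growth may occasionally disturb mitosis, and DMSO can affect membranes and microtubules. These doses are mild, no dedicated spindle poison is present, and preformed axillary meristems are much more stable than callus, so frequent doubling is unlikely. However, the argument requires the culture rate to be well below a few percent, which has not been established for this shrub. A meristem cell that doubled early could populate several leaves and pass the second-leaf confirmation. Diploid parental leaves are expected whether doubling happened in a wild bud or in the flask. Every check could therefore succeed without dating the event.

She should conclude only that a few percent of surviving cultured shoots contain polyploid tissue, with a real risk that this overstates the wild frequency. It is uncertain whether culture would produce that many, but clear that this design cannot tell. The one addition needed is direct cytometry of a comparable number of uncultured buds from the same plants, using very small pools if nuclei are scarce and scoring against the normal 4C fraction of dividing buds. A similar frequency there would support a natural origin, while a clearly lower one would implicate culture.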